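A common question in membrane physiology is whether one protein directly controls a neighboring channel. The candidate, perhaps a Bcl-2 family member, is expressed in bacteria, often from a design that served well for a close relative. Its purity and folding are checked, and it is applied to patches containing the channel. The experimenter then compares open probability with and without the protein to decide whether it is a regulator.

For a tail-anchored candidate, begin with the complete protein. Borrowed designs often drop the hydrophobic anchor to ease purification, and relatives can differ in whether they tolerate this. Purified Bcl-2 inhibits IP3R1 without its anchor, whereas Bcl-xL appears to depend on its own. The evidence is limited and the mechanism unproven, so keep the truncation as a comparison.

Establish that the tail survived production, using intact mass or isoelectric focusing. A clipped product retains its N-terminal tag and can pass for complete on a routine gel.

Next, demonstrate a known function on membranes. For Bcl-xL, titrate about 8–500 nM against dye-filled liposomes exposed to 100 nM Bax and 20 nM Bim, expecting leakage to fall by half toward the low end. Anchorless protein may do nothing across this range despite proper folding and greater thermal stability.

Finally, record at submaximal agonist with vehicle, a known inhibitor and both forms at 0.1, 0.3 and 1 µM. A negative result from the truncation alone cannot exclude regulation by the natural protein.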